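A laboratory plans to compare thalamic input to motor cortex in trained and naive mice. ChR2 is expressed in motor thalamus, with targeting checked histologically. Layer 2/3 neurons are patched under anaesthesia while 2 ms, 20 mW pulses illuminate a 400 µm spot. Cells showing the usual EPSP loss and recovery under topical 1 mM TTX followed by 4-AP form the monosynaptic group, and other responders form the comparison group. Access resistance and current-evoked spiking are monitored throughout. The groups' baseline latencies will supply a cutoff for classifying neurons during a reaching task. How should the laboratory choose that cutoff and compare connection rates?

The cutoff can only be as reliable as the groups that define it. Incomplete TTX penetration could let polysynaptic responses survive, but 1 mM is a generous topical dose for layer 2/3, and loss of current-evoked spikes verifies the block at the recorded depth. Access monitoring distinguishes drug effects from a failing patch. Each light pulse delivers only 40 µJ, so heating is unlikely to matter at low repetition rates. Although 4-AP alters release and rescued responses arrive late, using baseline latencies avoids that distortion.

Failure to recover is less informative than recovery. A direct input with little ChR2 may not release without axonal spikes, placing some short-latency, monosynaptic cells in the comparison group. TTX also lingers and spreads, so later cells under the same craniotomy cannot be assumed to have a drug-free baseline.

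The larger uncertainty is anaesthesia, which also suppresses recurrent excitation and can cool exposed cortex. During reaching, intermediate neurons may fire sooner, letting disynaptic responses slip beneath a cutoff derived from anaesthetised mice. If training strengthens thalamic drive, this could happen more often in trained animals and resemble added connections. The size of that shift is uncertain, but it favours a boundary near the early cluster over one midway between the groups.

Any such boundary still assumes that a direct EPSP must first disappear in TTX. Does that rule, borrowed from slices, hold in an intact brain under this much light? TTX blocks sodium spikes but leaves ChR2 able to depolarize terminals. Principles cannot say whether that suffices for release, but limited experimental evidence suggests that with strong illumination in vivo it usually does. Direct EPSPs tend to survive TTX alone while indirect ones vanish, so the planned rule risks putting connected cells in the comparison group.

The laboratory can see this by examining light responses once current injection no longer evokes spikes. It should define the direct group by survival at that stage, leave out 4-AP, and use one calibration cell per mouse. One conservative cutoff should then separate the baseline onsets of surviving and abolished EPSPs, with TTX testing retained if they overlap heavily. Trained and naive mice can be compared on the fraction of all tested cells meeting it, with mouse as the unit of replication.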